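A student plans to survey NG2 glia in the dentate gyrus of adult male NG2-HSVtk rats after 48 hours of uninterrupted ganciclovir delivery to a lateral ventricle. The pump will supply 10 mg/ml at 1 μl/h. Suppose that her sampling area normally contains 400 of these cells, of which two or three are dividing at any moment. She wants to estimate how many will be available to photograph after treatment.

**1. How many cells should she expect?**

She should expect only a handful at most. In these rats the regimen removes over 99% of hippocampal NG2 glia in two days, and 1% of 400 is four. The surrounding neurons will also show substantial damage and loss.

**2. Why can't she work from the two or three dividing cells, given that the drug mainly kills those?**

That number describes tissue before anything dies. NG2 glia divide to replace lost neighbors, so the likely explanation is that successive deaths expose more and more survivors to killing. High local drug levels might instead kill without division. Under both explanations, the resting count gives the wrong forecast, and even guessing 200 as a compromise is far too high.

**3. How should she confirm the estimate?**

Results differ between labs, so she should give transgenic littermates drug or vehicle for two days and compare dentate densities on the infused side. Only NG2+/Olig2+ cells count, because pericytes express NG2 too. She should schedule that comparison and prepare for nearly empty fields.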